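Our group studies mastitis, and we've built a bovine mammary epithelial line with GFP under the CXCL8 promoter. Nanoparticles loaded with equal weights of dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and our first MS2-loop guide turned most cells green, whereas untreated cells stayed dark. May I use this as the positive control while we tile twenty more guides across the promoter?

Not yet, because that much MS2-p65-HSF1 (MPH) could light the reporter even with an inactive guide. Try dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by weight, about 80, 0.6 and 100 ng per 100,000 cells. This ratio is unproven in bovine cells, so package the RNAs individually and vary MPH alone from 100 to 0.1 ng, including zero. Match every well with a scrambled MS2-loop guide. Begin tiling at the smallest MPH dose giving nearly the widest targeting-minus-scrambled gap in percent green, with scrambled wells essentially dark.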